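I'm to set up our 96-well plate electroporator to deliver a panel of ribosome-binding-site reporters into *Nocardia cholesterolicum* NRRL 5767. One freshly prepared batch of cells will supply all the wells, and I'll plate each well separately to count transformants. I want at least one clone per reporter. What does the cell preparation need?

My instinct is to chill everything, but cold preparations of this strain give very few transformants, and every well would inherit that handicap. Fresh cells washed at room temperature give many more, for reasons not yet established. I'll do three water washes and one 10% glycerol wash at room temperature, then resuspend, ice and dispense for immediate pulsing. Tens of colonies from several micrograms is the normal scale, so I'll check the yield in a few wells first. Easy pipetting won't count as success. I'll commit the panel once PCR confirms transformants.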